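A hasty reader might decide that stretch cannot increase protein synthesis in isolated mouse muscle, since no rise is detectable in buffer containing glucose and amino acids. Yet synthesis does rise in complete culture medium. The buffer possibly lacks something, although nobody knows which ingredient matters.

Similarly, mouse pups taken from their mothers and weaned early onto recovery gel are underweight, with high stress hormone. On moistened chow they are nearly normal, so the gel's scant protein and missing vitamins may be responsible. In both cases food is present, but an apparent shortfall is read as biology.

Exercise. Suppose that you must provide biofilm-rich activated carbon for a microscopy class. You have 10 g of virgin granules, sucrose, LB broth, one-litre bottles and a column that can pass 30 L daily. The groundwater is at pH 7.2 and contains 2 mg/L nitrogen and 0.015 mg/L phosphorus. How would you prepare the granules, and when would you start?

Solution. Growth will depend on a dilute source for everything except fuel, which invites the same hidden shortage. Sucrose corresponds to the glucose or the gel, and a bottle of groundwater to the inadequate remainder of the diet. A bottle trial would probably starve the bacteria of minerals and wrongly eliminate sucrose.

The parallels suggest choosing the complete medium, but here there is another way to complete the diet. Dilute water can supply enough if enough of it passes. Eight days bring 24 L per gram, with 48 mg nitrogen and 0.36 mg phosphorus, while 10 mg of sugar carbon requires roughly 1.2 and 0.26 mg. It is a particular finding for activated carbon that sucrose, which adsorbs strongly, can then outgrow LB severalfold.

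Shake the granules in 500 mL of sterile 0.48 g/L sucrose for 24 hours, rinse and pack. Start once-through flow eight days before class, since biomass peaks about then and later falls.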